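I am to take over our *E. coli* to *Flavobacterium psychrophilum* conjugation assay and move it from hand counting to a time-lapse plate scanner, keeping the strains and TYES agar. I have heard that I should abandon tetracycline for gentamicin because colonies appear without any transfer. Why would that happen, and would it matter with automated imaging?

The cause is unsettled, but I know the growth needs no plasmid transfer. In the strain pairing where this is established, tetracycline-TYES can show hundreds of recipient colonies by days 6–7 with an empty donor. My scanner would count those too.

The fix does not depend on the explanation. Gentamicin largely prevents the background, so I will put its marker in place of tetQ and select at 10 µg/mL. I will image an equally dense plasmid-free mating alongside, expecting nothing there, score transconjugants at about 3–4 days, and confirm clones by plasmid extraction.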